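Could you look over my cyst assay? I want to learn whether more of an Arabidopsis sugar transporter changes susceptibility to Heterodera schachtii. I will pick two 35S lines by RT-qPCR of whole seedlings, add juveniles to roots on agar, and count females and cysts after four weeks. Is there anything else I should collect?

Collect the feeding sites, because uninfected seedlings cannot tell you the dose there. In Pseudomonas-infiltrated leaves, 35S output is known to sink, hold or rise, with no agreement across labs. Whether your construct shifts under nematodes is something to measure. The native transporter might also be induced, shrinking your advantage.

Set up spare inoculated and mock plates for both lines and wild type. Cut out infected root segments as feeding sites become established, and again on counting day, along with matching mock segments. Gather at least three independent pools for each group.

Use primers within sequence that native and transgenic transcripts share, and reference genes verified as stable in infected roots. Where the mock and infected levels agree, you can cite the uninfected figure for this assay. Where they diverge, cite the infected one.

The deciding comparison is with wild-type feeding sites. Treat unchanged cyst numbers as a real negative only for lines clearly above those at both stages, and otherwise retest with a line that is.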